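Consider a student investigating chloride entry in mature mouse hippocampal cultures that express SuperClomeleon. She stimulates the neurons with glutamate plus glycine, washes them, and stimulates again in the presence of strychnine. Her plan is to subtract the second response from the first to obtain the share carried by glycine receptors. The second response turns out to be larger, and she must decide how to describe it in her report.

Passively distributed chloride follows membrane voltage. At room temperature it tends toward [Cl]out × 10^(Vm/59), where Vm is in millivolts, so each 10 mV of depolarization multiplies the equilibrium concentration by about 1.5. Open glycine receptors act as a shunt that restrains excitation. Closing them lets glutamate depolarize the cell further, and the other pathways may then admit more chloride than before. Subtraction fails because the two responses had different driving forces.

Nor should the excess simply be assigned to acid quenching of YFP. The student should repeat both stimulations with external chloride reduced to about 8 mM by gluconate substitution. Loss of the excess favors influx, whereas its survival points toward pH or an optical effect. A pH indicator guards against changes caused by the substitution itself.

She should then compare strychnine, the agonists and their combination in current clamp. Gramicidin recordings will show whether voltage passes the chloride reversal potential, as passive entry requires. Since direct evidence of causation is limited, a repeat under voltage clamp makes a valuable final test.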